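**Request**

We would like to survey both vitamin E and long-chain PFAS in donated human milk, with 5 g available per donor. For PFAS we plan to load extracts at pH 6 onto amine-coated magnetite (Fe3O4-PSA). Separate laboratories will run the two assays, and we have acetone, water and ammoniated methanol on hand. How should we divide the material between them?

**Reply**

Be careful with any scheme that assigns each fraction to one purpose. When a separation doesn't follow the boundary you imagine, part of the target is filed under something else and never counted. Microbiologists meet this when they drop sequence reads from a second, related gene as irrelevant, although those reads make up most of the signal from certain species.

The tempting scheme here sends an acetone wash for vitamins and a basic eluate for PFAS. Your PFAS would then travel largely to the wrong laboratory, and infant exposure would be underestimated.

These particles don't hold long-chain PFAS through organic solvent as weak anion-exchange cartridges do. Acetone releases them without base, and subsequent ammoniated methanol probably contains only the tail. Fat-soluble compounds probably enter the acetone too, so split the milk itself. Reserve 2 g for PFAS, add labelled standards, extract, and remove fat by freezing and filtering. After loading, sonicate in 2 mL of acetone for 30 seconds. Rehearse with spiked control milk, then send each donor's acetone to the PFAS laboratory in polypropylene with PTFE-free caps.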